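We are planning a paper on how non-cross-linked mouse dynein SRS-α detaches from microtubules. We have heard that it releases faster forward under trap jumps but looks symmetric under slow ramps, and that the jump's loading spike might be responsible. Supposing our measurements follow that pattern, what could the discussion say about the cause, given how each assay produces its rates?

Report the asymmetry as protocol dependent, and offer the spike as one possible explanation. Deriving the rates shows why the comparison supports that much.

Start by assuming that, in each direction, the release rate k depends only on the present force F. After a jump, force stays constant, so survival falls as exp(−kt). The rate is then the reciprocal of the mean lifetime.

During a ramp, force rises at r(F), and crossing an interval dF takes dF/r(F). If a fraction S(F) remains bound, the fraction breaking in that interval is p(F)dF = S(F)k(F)dF/r(F), where p is the rupture-force probability density. Rearranging gives k(F) = r(F)p(F)/S(F).

To obtain those quantities, use the same preparation as for jumps. Keep the trap motionless and move the stage in both directions at about 225 nm/s with a stiffness of 0.025 pN/nm, nominally 5.6 pN/s. Select attachments beginning at zero force, determine r(F) from lines fitted over the final 200 ms, and apply the formula above 0.5 pN.

If the starting assumption holds and both estimates are unbiased, the rates must match at equal force. Overlay them for each direction wherever both are well sampled. Ramps break this bond near 1 pN and could miss asymmetry at higher forces, so poor overlap decides nothing.

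A mismatch at shared forces does not reveal which condition failed. The spike, reaching about 25,000 pN/s, might change how the bond breaks. Alternatively, event selection or analysis might bias the rates of an unaltered bond. The assays also differ in what moves and whether force holds or rises.

To probe the cause, try altering only the rise time at a fixed plateau, verifying that few bonds break on the way up. Rates approaching ramp values as the rise slows would support loading history, while steady rates would point toward the other differences. Without that evidence, show both curves, name both candidate explanations, and make protocol dependence your conclusion.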